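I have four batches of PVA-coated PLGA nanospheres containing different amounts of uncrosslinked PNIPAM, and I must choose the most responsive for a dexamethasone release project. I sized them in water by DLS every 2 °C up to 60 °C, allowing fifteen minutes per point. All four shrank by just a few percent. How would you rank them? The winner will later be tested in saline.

Send each batch directly from 25 to 60 °C at one matched rate, 10 °C/min or above, and rank them by 100×(1 − hot diameter/cold diameter). Use equal concentrations and read about 30 seconds after arrival. Heating speed sets how small these particles become, so your gradual programme may have flattened all four responses. Extra time in hot water will not fix that. Reserve separate stepped scans for transition temperatures. In saline, measure promptly, because PNIPAM may aggregate for hours. Give every result with its actual heating rate, medium and elapsed time hot.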